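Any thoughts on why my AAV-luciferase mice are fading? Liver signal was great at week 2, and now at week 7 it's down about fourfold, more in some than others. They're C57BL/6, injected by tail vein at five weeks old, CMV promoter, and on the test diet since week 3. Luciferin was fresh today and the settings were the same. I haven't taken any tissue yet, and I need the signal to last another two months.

My best bet is CMV promoter silencing, which is well known in mouse liver over the first weeks and varies between animals. Liver growth probably adds to it, since five-week-old mice are still growing and dividing hepatocytes lose AAV episomes. The signal may level off, but is unlikely to recover.

First, rule out optics. Black fur and the pigment patches that follow shaving in C57BL/6 mice can easily cost severalfold, unevenly between animals. Clip them again, check the skin, and run a luciferin time course at 150 mg/kg using today's weights, since the peak may have moved.

The diet is next, particularly if it's high in fat or injures the liver, because fat attenuates light and hepatocyte turnover removes vector. Compare with control-diet mice if you have them, and plot each animal's decline against weight gain. Immune clearance is less likely in this strain. Normal serum ALT argues against ongoing damage from either cause, though it can miss an earlier episode.

To settle it, take liver from two or three faded mice and the same number of bright ones, if you can spare them, and measure vector genomes, luciferase mRNA and lysate activity. Similar genome counts with less mRNA indicate silencing, fewer genomes suggest loss or poorer initial delivery, and similar lysate activity points to optics or luciferin delivery.

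This cohort may still last. Image weekly for two or three weeks, and if the signal levels off at least tenfold above background, carry on with longer exposures or more binning, comparing against concurrent controls. Don't redose with the same capsid, because neutralizing antibodies will block it.

If you need a stable baseline, I'd order replacement vector now: AAV8 with a liver promoter such as TBG, at around 1 × 10^11 genomes per mouse. Inject at eight to ten weeks old, use albino B6 if the model allows, and wait three to four weeks for a plateau before starting the diet.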